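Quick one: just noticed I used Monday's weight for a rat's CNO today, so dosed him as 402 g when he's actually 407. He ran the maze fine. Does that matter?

No, he got about 99% of the intended dose, and that difference is within the error of drawing up the syringe. Keep the session, note the actual weight and volume in your records, and carry on as usual.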